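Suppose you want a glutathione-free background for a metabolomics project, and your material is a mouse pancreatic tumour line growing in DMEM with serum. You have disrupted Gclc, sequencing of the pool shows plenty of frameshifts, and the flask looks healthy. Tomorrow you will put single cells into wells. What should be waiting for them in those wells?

Give them freshly dissolved 3 mM reduced glutathione plus 100 µM β-mercaptoethanol, and keep both present from then on. You may be tempted by a ferroptosis inhibitor, but GCLC-null pancreatic cancer cells die largely by apoptosis, so that misses the main cause. Nor can you assume that glutathione ethyl ester refills their pool. Plain glutathione alone is deceptive, supporting about four days of growth but hardly any colonies. The evidence is narrow and labs disagree, so check your mouse line by counting colonies with and without the pair at days 10 and 17.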